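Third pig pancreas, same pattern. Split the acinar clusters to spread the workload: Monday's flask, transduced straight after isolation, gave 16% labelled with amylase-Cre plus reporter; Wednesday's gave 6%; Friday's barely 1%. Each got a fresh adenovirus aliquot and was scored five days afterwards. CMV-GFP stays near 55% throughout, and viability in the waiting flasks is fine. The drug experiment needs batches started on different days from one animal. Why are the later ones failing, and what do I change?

Most likely, the waiting cells are shutting down the amylase promoter. Acinar cells dedifferentiate within days at 37°C, so later batches take up virus but make too little Cre. Steady CMV-GFP, good viability and fresh aliquots argue against delivery, cell death or virus storage.

Try holding the waiting clusters at 4°C in serum-containing medium. Cold keeps human acinar cells differentiated while still allowing adenoviral transduction. Transduce every batch, including Monday's, overnight at 4°C without serum, then wash and move to 37°C for expression, scoring five days later. Pig cells may differ, so first check that Friday's viability and labelling match Monday's, and give each batch its own vehicle control.

If they tolerate cold poorly, label everything on isolation day and stagger only the drug.

1. Transduce the whole preparation with both viruses under your original conditions, then wash and split. Once the stop cassette is excised, the label no longer depends on amylase.
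2. Start the drug on your chosen days, each with its own vehicle control and a sample fixed at the start. Score at a fixed interval after dosing. If the reporter is adenoviral, watch for dilution in dividing cells.
3. Treat culture age as a variable, and balance drug conditions across start days and pigs. Friday's cells will now be labelled, but they will still be four days further towards a ductal state.

That last point matters if the drug is meant to prevent the transition, because later batches may already have passed the window. In that case, start all treatments on day zero and stagger the downstream work by fixing or freezing samples. If different start days are essential, try cryopreserving clusters on day zero and transducing each batch at thaw. Pilot this first, as acinar cells often recover poorly, and use thawed cells for every batch. Holding them in suspension at 37°C won't preserve their identity.

To confirm the cause, take RNA from warm and cold flasks on days 0, 2 and 4 for amylase, PTF1A and KRT19. Use transcripts because stored amylase protein outlasts promoter activity. Alongside, give a well CMV-Cre plus reporter on each day. Falling amylase with steady CMV-Cre labelling settles it. If CMV-Cre labelling falls too, look at reporter delivery and co-infection instead.

I wouldn't raise the Cre dose to rescue late batches, since that encourages leaky labelling of non-acinar cells.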